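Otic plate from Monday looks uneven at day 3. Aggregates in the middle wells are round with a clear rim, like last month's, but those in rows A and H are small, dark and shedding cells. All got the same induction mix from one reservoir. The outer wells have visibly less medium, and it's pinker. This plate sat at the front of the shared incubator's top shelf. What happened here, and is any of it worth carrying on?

This looks like evaporation from the edge wells, and the middle ones are worth carrying on. Water loss concentrates salts and induction factors, while the pinker colour suggests more concentrated phenol red and a higher pH from CO2 loss. Frequent door opening at that spot would encourage both.

1. Drop rows A and H, and inspect columns 1 and 12 too. Topping up won't undo a disturbed induction.
2. Compare the volume in a few edge and middle wells with a pipette. Keep the normal-looking aggregates on schedule if their volume is close to what you dispensed, and note any borderline wells.
3. Fill the abandoned wells with 200 µl of sterile PBS or water, and move the plate to the back of a lower shelf.
4. Check the water pan, door seal and CO2. If other people's plates are also pink, get an independent CO2 reading.
5. Next time, seed only the inner 60 wells and fill the perimeter with PBS. If edge losses persist, use a quieter incubator or a vented humidity box.

A multichannel that underfills at its end tips could also affect A and H. If columns 1 and 12 are full in the middle rows, test it with water.

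Provided the survivors show their usual epithelium and PAX8 at your normal checkpoint, use them, and only start a replacement plate if you'll be short.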